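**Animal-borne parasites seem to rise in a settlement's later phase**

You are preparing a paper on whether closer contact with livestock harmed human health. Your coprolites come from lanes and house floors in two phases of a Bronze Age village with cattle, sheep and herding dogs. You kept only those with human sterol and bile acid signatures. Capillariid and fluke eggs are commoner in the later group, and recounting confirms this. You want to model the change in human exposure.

**Possible cause**

Some retained specimens may be dog droppings. Passing a lipid screen does not exclude abundant dog DNA, and a larger canine share in one phase could create your trend. How often lipids mislead has not been established, so check your own collection before modelling.

**Fix**

1. Test the producer in both phases, including unremarkable specimens. Those with bone or capillariid eggs can go first, but testing only those would bias the comparison.
2. Take around 0.25 g from each core. Give it 15 minutes of bead beating and an overnight proteinase K digestion at 35°C. Spin in binding buffer at 4°C until clear, allowing 6–24 hours to remove inhibitors, and follow with silica purification.
3. Build shotgun libraries and collect about 2–4 million reads apiece.
4. Discard duplicates and reads under 24 bases. Classify the rest by lowest common ancestor, using a wide database that includes dogs, humans and livestock.
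5. Tabulate dog reads (D), human reads (H) and D/(D+H). Lacking a validated boundary, interpret them alongside blanks, nearby sediment and coprolites with known producers.
6. Confirm that each candidate host's fragments are short and show C-to-T damage at their ends. Ask whether dog meat or later contamination could account for the signal, and see whether the gut microbiome supports the attribution.

**Rebuilding the dataset**

Fit the model to specimens that are human by both lipids and authenticated DNA. Exclude dog-dominated ones as possibly canine and disclose the disagreement. Mark those without usable DNA "human-like lipid profile, producer unconfirmed," and use their eggs only as evidence of local presence.

Retain your microscopy results, since shallow sequencing can miss parasites entirely. Even if the rise survives, capillariid eggs can travel through the gut with a meal without causing infection.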